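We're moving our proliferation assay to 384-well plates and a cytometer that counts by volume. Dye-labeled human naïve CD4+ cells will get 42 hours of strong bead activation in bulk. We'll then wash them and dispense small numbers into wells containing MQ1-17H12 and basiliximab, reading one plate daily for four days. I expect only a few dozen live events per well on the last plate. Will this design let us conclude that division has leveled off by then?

Not convincingly, with counts that thin. The claim rests on your last time points, where a noisy mean could conceal continued division. Some of that scarcity is avoidable, because cells under blockade die partly from lack of IL-2 signal, whichever instrument counts them.

The main change is to add wells containing 31.6 U/mL recombinant human IL-2 together with 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab. In cells activated like yours, this improves survival without detectably prolonging division. Keep both antibodies in, since you can't assume the same without CD25 blockade.

Put blockers-only and plain-medium wells on every plate, with enough blockers-only replicates to pool. Check your volumetric counts against counting beads. For each generation i, calculate C_i as the absolute live count divided by 2^i. Follow survival as ΣC_i and mean division number as Σ(i × C_i)/ΣC_i.

Expect the supplemented wells to have higher late cohort totals and the same mean as the pooled blockers-only wells. If their mean is higher, a lower IL-2 dose is the first thing to try. If the means agree and the better-populated curve flattens, report the plateau.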